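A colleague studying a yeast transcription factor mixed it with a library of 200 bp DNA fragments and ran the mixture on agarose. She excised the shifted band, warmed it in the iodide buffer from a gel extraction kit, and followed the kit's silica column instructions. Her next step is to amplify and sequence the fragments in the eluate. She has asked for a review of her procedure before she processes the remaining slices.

Her procedure is sound. Trouble arises when protein is the material wanted from such a column, because protein heated in iodide tends to bind and then resist elution, possibly through oxidative crosslinking. That job calls for about 1% DTT or β-mercaptoethanol before melting. She is collecting DNA, however, which the kit is designed to release, and any transcription factor left on the silica costs her nothing. She should keep the supplied wash and low-salt elution buffer, measure the DNA as usual, and go on to amplification with the remaining slices.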